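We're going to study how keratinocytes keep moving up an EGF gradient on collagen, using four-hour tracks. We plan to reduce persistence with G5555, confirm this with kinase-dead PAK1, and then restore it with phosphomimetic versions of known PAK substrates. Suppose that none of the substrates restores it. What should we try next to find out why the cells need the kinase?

Your search assumes that the treatments only take something away. Yet each also supplies something, namely a catalytically silent protein that still binds its partners. When a phenotype comes from that protein's presence, replacing its missing products may achieve nothing.

Fibroblasts offer a reason to suspect this. There, silenced PAK probably gathers into a scaffold that sends PI3K signalling too high, and drugs and kinase-dead constructs alike produce rings of cortactin and actin. Phosphomimetics can fail for many reasons, but you could spend months seeking a substrate for a defect that arises this way.

Before screening more, test whether catalysis is needed at all. The evidence is inconsistent between labs, and phospho-AKT goes down in certain cancer lines, so see how your keratinocytes respond to G5555 by measuring phospho-AKT over total AKT, rings and spread area. Spreading can change even where rings never form.

Next, try the rescue that can work in fibroblasts, which is to inhibit PI3K too. Use vehicle, G5555, 10 µM LY294002 and both, starting an hour before tracking, with and without EGF gradients. The gradient must still increase persistence under LY294002 alone, and the combination must suppress any excess signalling without relieving PAK inhibition. If the response returns, these cells can hold a course without PAK catalysis under those conditions. If it remains below the response with LY294002 alone, resume the substrate search using that residual defect as your readout.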